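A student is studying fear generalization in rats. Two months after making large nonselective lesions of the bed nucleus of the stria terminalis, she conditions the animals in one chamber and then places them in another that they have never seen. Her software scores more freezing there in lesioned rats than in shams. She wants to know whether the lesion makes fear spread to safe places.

**What else could the software be counting?**

It could be counting seizures or postictal stillness. This nucleus is mostly GABAergic, and losing those cells can make mice epileptic, with novelty apparently provoking attacks.

**How can she find out?**

She should record both groups with synchronized video-EEG at home, during transfer and in a new chamber, then check freezing bouts for spikes or large discharges followed by flattening.

**Can she assume that her rats are affected?**

No, the evidence is limited and comes from male mice. Her own recordings must establish that.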